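A marker vouches only for the events needed to produce it. When function demands more, the marker tends to promise too much.

Gene editors sometimes insert a corrective sequence beside a fluorescent reporter that has its own promoter. Many cells can then glow while making almost no corrective protein, possibly because the added promoter suppresses the one driving the repair.

Worm geneticists face a similar gap. Removing rskn-1 increases staining for an activated kinase in part of the gonad, although the pathway's effect on egg growth is reduced. The lost protein may both restrain the signal and carry it onward. In each case, brightness is mistaken for output.

Worked case

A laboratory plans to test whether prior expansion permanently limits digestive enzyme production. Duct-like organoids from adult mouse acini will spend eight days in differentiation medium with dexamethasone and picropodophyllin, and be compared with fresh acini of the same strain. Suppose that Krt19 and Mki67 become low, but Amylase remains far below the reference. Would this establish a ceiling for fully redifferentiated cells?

The word "fully" rests on signs that can appear before the process is complete, and would persist if it stalled. Low Krt19 and Mki67 are the glow or the stain, while acinar maturation is the output. Accepting them would overrate the conversion, and blame expansion for a deficit partly imposed by the medium.

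Recovery in this system is indeed partial, but this schedule cannot locate its limit. Both drugs set redifferentiation going and then, through an unknown mechanism, hold back maturation. Ductal and proliferation markers drop regardless, while the late increase in Amylase and Cpa1 is weakened. Confine 10 µM dexamethasone and 0.2 µM picropodophyllin to the feeds on days 0 and 2. Replace all the medium on days 4 and 6, omitting both, and only then compare day-8 enzyme transcripts with those of fresh acini.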